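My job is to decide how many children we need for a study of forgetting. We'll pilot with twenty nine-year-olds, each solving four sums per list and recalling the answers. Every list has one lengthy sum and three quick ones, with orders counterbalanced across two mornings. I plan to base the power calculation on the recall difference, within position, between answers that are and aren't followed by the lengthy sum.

Practice is the obvious worry, but counterbalancing across mornings keeps general improvement from favouring either condition.

Less obviously, my two sets of answers have different ingredients. A set rich in naturally high scorers looks better for reasons unrelated to its label. Network biologists meet this when disease genes stand out from random genes partly because they come from functions with unusual connections, and so they match controls on function.

Every answer followed by the lengthy sum comes from a quick one, while my comparison set contains all the lengthy sums' own answers. Children recall those worse even at balanced positions, although calculating an answer adds nothing to the time it's held. The pilot would understate forgetting, and I might request far too many children or abandon the project.

The sample size must therefore rest on separate estimates of the own-sum cost and forgetting. I'll pilot lists with independently chosen lengths and varying numbers of lengthy sums, and fit both effects alongside child, position and session. The adjusted effect of later lengthy sums, with its uncertainty, goes into the power calculation.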